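A biochemist who sees tagged single subunits on a gel naturally assumes that they were single before tagging. After polysulfide treatment, however, a protein can consist wholly of linked pairs that come apart during labeling, probably because their sulfur bridges are fragile.

A microscopist likewise trusts that a strand-specific chromosome probe binds only where a deliberately marked DNA strand was digested away. In fly testes fixed with strong acetic acid, unmarked tissue lights up too, probably because acid damage admits the digesting enzyme. Both preparations alter more than intended, and their byproducts are read as real results.

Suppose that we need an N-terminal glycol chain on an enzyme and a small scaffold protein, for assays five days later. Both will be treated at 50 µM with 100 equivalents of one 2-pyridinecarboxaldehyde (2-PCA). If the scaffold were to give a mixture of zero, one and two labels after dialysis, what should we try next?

It is tempting to keep dialyzing until mostly single labels remain. But the aldehyde, like the tag and the fixative, would already have acted beyond its target. If the terminal label departed first, the spectrum would look cleaner while wrongly labeled protein accumulated. An untreated control, so useful on the gel, cannot locate a label.

The next move is to screen reagents on each protein separately. A 2-PCA can form durable adducts at unidentified sites other than the terminus and lysine, and even close analogues differ greatly in stability. Compare several 2-PCAs, a triazolecarbaldehyde and an oxazoline, remembering that the last also modifies lysines. Incubate for 23 hours at 37 °C in phosphate, pH 7.5, and record masses on either side of a 24-hour cold dialysis. Wherever multiple labeling persists, map the singly labeled fraction or drop the reagent. Choose by correctly placed single label on day five, even if the two proteins need different reagents.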